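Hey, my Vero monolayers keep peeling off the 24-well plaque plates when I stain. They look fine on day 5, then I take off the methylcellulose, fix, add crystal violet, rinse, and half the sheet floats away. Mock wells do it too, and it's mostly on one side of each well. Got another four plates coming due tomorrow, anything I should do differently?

One-sided loss that includes the mocks is most likely mechanical, with a tip or stream of liquid lifting an underfixed sheet. For tomorrow, I'd fix before removing the methylcellulose.

- Add an equal volume of 8% formaldehyde in PBS straight onto the overlay and leave it for an hour, or your approved inactivation time if longer. Leftover methylcellulose slows fixation, so don't rush this.
- Remove the liquid slowly by pipette, with the plate tilted and the tip clear of the cells. Skip the vacuum.
- Run 0.1 to 0.5% crystal violet in 20% ethanol down the wall and leave it for 15 minutes.
- Rinse by dipping the plate in a tub of water, then dry it upside down without banging it.

Try one plate first, pipetting at the same clock position in every well. If the damage follows that position, it's still handling. If it's on the side that sits highest when tilted, the cells may be drying, so empty and refill a row at a time.

If sheets still lift, fix the other three plates overnight. Check the well edges under the microscope beforehand too, since curling there suggests overgrowth and calls for lighter seeding next time.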